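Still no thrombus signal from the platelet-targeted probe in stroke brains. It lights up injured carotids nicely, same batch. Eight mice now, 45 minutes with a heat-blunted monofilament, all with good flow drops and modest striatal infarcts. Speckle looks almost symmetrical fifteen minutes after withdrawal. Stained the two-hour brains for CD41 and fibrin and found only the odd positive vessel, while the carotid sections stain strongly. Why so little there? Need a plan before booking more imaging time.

Most likely there is very little thrombus to find. Your carotids show that the probe and stains work, while speckle, histology and imaging all agree that these brains reperfuse well. A 45 minute occlusion with bare nylon is mainly mechanical and can infarct the striatum without leaving much clot. Less likely, deposits form later than two hours or sit deep, where speckle cannot see. Perfusion may also have flushed out loose aggregates, though that wouldn't explain a negative scan in vivo.

I'd hold the booking and settle it with histology.

1. Go back to the existing brains and count CD41 and fibrin positive vessels at several striatal levels against the other hemisphere, with a vessel marker. A dense local cluster would point to a detection limit, whereas sparse staining throughout means the model needs changing.
2. Run three or four mice at 45 minutes and collect at 24 hours to check for late deposition. If it appears, simply image later.
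3. Alongside those, try 60 minutes with collagen-coated against bare filaments. Dip your heat-blunted nylon repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry, aiming for about 5 µg each by batch weighing. Avoid heparin. Collagen activates platelets and can keep flow low after withdrawal, but whether it leaves cerebral thrombi needs confirming with your stains. A size-matched silicone-coated filament, which occludes more completely than bare nylon, is another option. Collect at about four and 24 hours. Go to 90 minutes only if needed and approved, with early collection because mortality rises. Look for cortical involvement and a persistent speckle deficit.
4. Inject fluorescent lectin intravenously a few minutes before collection and immersion-fix some brains, so you can match platelet aggregates to unperfused vessels. Process shams identically, since retained blood also stains.

Book imaging once one condition gives clear ipsilateral deposits in most animals. Inject the probe while deposits are forming, include a nonbinding control because a leaky barrier traps probes nonspecifically, and stain the same brains afterwards.

If you only need to show that the probe detects cerebral thrombus, go straight to ferric chloride on the distal middle cerebral artery, which is closest to your working carotid control, or to photothrombosis. Both give platelet-rich clot at a known site, although neither tests secondary thrombosis after recanalization.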